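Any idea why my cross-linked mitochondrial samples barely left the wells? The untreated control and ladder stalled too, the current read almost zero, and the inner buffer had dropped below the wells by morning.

Your inner chamber almost certainly leaked. Once the buffer fell below the wells, the circuit broke and everything stopped, which explains the near-zero current and the stalled ladder and control. This run says nothing against your cross-linking.

Reassemble the unit, fill only the inner chamber and leave it over dry paper towel for 15 minutes to see where it drips.

- A badly seated cassette is likeliest. Reclamp it squarely with the short plate facing inward, and check the orientation of any buffer dam.
- A dirty, nicked or flattened gasket is next. Clean and reseat it, or replace it if it stays compressed.
- A chipped plate or cracked core will keep leaking however you clamp it, so swap that part.

If a slow seep persists, borrow another tank. Where the design allows, filling the outer chamber nearly to the inner level also slows the loss, provided different cathode and anode buffers do not spill into each other.

I'd use a fresh gel and fresh aliquots, because the proteins will have diffused overnight. If the samples are irreplaceable, refill and restart, expecting broader bands. Next time, remove any bottom tape, mark the buffer level, and check both level and current after 30 minutes and again before leaving. A gradual fall in current at constant voltage is normal as long as the front keeps moving.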